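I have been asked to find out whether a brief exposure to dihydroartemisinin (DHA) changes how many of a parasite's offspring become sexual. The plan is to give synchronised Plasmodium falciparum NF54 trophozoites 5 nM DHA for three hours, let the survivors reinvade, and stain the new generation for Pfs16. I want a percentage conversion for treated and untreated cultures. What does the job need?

First I should settle whether the antibody will answer the question. Pfs16 gives trouble when early rings are pulsed with DHA and stained within that same cycle. The positive fraction goes up while reporter and Giemsa counts hardly move, so for that design I would count gametocytes on day 4.

My parasites will have reinvaded before I score them. In the cycle after ring or trophozoite exposure, Pfs16 agrees with the other readouts, so the stain suits this job. What I most need to get right is sampling the correct generation.

1. I will divide one synchronised trophozoite culture into DHA and no-drug flasks, with replicates at matching parasitaemia and haematocrit.
2. After three hours at 5 nM, I will wash out the drug, putting the controls through the same washes.
3. I will let the schizonts rupture and the merozoites invade. Anything that blocks multiplication must stay out for now, or I will lose the generation I want.
4. I will follow reinvasion on smears so that I know the age of the new rings in each flask.
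5. At 30–35 hours after this new invasion, I will add 80 nM ML10. It prevents egress, which keeps the asexual parasites from multiplying again and diluting the sexual fraction.
6. At 48–53 hours after that invasion, I will make smears and stain for Pfs16, with a DNA stain to show all parasites.
7. For each flask, I will calculate 100 × Pfs16-positive parasites / total parasites, then compare treated with control.

The figure legend must say that these values belong to the cycle after exposure. Conversion there can change even when counts in the treated cycle stay level, so I cannot use one to speak for the other.

I will go ahead with Pfs16 staining as planned and report the result as next-cycle conversion.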